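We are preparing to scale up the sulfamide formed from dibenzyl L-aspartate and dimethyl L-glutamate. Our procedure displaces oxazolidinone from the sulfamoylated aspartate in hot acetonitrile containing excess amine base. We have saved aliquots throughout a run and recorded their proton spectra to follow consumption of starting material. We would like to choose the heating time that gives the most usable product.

Conversion alone is the wrong target, because usable product also depends on configuration.

As a simple model, let each α-centre flip independently in either direction with rate constant k. Its inverted fraction obeys dp/dt = k(1−2p), giving p = (1−exp(−2kt))/2. A molecule becomes the unwanted diastereomer when exactly one centre is inverted, so its share is

2p(1−p) = (1−exp(−4kt))/2.

That share climbs towards one half as heating continues. Late aliquots could therefore show two comparable sets of product signals, easily misread as accumulating impurity. Integrate resolved methoxy pairs at each time, and verify the assignment by adding material made from D-glutamate. The mechanism has not been established, so trust those measurements over the model.

If deprotonation drives the flipping, both base and heat raise k, and the remedy is to keep kt small. Preferably, heat the aspartate hydrochloride with sulfuryl chloride while no base is present. Combine the resulting crude sulfamoyl chloride with the glutamate salt on ice, introduce triethylamine last and stop after 30 minutes at room temperature. If the oxazolidinone must stay, reduce base, temperature and time together.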